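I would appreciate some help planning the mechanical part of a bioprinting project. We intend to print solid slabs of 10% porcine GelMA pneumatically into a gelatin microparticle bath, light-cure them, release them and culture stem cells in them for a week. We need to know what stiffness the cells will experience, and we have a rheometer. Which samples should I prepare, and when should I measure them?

Most people would first cast a disc of the ink and quote its storage modulus. That would badly overstate your slabs' stiffness, because GelMA printed in such a bath is more than ten times softer, even at full infill, and swells about twice as much. Divide the cast value by 15–20 for early planning only, since the gap needs checking with your materials.

Prepare prints and castings from the same ink, matching thickness, light exposure and rinsing, in about three independent batches. Record the extrusion pressure. After bath removal, measure 8 mm punches between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Give some prints a longer cure, and change your exposure if that closes much of the gap.

Stem cells barely alter the initial stiffness, but expect prints of about 50% functionalized GelMA with vigorous growth to soften sharply within a week. Highly functionalized prints with less growth hold up.

Print enough cell-laden slabs to test on the first and last days, and report those moduli as what the cells experience.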